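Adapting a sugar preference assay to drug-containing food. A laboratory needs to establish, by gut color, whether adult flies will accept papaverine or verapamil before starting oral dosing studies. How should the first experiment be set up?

Start with a no-choice test using one dye, since that matches oral dosing.

1. Starve groups of 20 to 30 flies, aged 3 to 7 days, for 18 hours with water.
2. Prepare 1% agarose with 100 mM sucrose and 0.5% Brilliant Blue FCF. Add each drug at 0, 0.1, 1 or 3 mM once cooled to about 55°C, matching solvent and checking for precipitate.
3. Feed six vials per condition for one hour at 25°C, then freeze.
4. Score abdomens blind as empty, faint or full, aiming for at least 80% colored controls.

Take forward the highest dose resembling vehicle, confirming intake by extract absorbance at 630 nm and survival on the intended diet.

Add a two-color choice if mild aversion matters, because hunger can mask it. Papaverine can make indigo carmine less visible over time, hiding feeding, so keep sulforhodamine B (0.5 mg/mL) in papaverine food and indigo carmine (0.25 mg/mL) in plain sucrose, measuring dye bias on sucrose-only plates. For verapamil, swap dyes if both stay visible in its food throughout storage and feeding.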